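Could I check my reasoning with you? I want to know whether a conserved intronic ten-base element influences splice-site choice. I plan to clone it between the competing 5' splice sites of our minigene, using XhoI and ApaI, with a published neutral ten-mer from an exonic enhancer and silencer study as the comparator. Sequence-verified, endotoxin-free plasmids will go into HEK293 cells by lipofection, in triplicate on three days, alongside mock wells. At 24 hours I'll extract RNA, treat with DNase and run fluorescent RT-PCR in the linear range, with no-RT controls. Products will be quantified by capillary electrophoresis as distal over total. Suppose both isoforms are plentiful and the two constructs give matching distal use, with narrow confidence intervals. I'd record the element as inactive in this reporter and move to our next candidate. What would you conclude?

Picturing the transcript as it leaves the polymerase, I see two donors competing for the spliceosome, with your insert between them. Proteins binding there can favour either donor. Since both isoforms are plentiful, the reporter probably has room to move in either direction, so saturation is an unlikely explanation for the match.

After splicing, the insert remains only in the proximal product, where it could affect decay. Ten bases can shift a reading frame, but both constructs share that shift. A sequence-specific stability effect would have to cancel a splicing effect almost exactly, which seems unlikely. Residual plasmid and amplification bias are reasonably covered by DNase, no-RT controls and linear-range PCR, and 24 hours should allow ample spliced RNA to accumulate.

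What troubles me is what the splicing machinery encounters in the comparator. That ten-mer was called neutral in a study of exonic regulation, and nothing stated shows it is neutral in your construct. Here it lies downstream of one donor and upstream of another, so it can act as intronic or exonic sequence, and the same bound protein can have different effects from those positions. It also forms new junctions with the XhoI and ApaI sites. ApaI contributes a GGG run, for example, which adjacent bases could extend into an hnRNP F/H binding site. If both inserts shift donor choice similarly, you would get a precise match between two active sequences. Mock wells cannot reveal this, because they supply no reporter baseline.

I would conclude only that the element behaves like this particular comparator. Before recording it as inactive, I would make one addition: test two or three unrelated ten-mers in the same sites, including a mutated element, chosen to avoid known motifs across the junctions. If they all agree, move on. The element may well be inactive, but I am fairly confident that one comparator of untested neutrality here leaves a real risk of discarding a functional candidate.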